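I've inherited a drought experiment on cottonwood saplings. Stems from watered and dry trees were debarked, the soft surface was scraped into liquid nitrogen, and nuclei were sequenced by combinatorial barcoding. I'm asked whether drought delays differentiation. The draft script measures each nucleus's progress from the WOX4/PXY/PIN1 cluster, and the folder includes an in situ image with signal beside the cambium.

These nuclei come from what debarking leaves behind, which includes rays but few initials. Rays express those markers and reach the cambium, so both script and image could be presenting an endpoint as the start. Any delay in that lineage would then read backward. I need whole transcriptomes from microdissected rays, vessels and fibers. I'll assign endpoints where overall correlation and shared upregulated genes agree, orient development toward them, and only then compare treatments. Reports elsewhere are mixed, so I'll check whether our cluster really matches rays before relabeling it.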